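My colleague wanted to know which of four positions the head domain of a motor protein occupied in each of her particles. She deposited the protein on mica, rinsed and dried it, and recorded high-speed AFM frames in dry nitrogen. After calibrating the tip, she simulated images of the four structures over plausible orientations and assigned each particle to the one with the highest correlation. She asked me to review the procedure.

Her procedure is appropriate. Whole-image matching becomes misleading when a molecule moves between scan lines, because the fit chases the jagged outline and can choose the wrong conformation despite a known tip. That calls for a classifier and denoiser trained on images simulated with line-by-line pose jitter, with orientation fitted afterward. Her particles, however, are dried onto mica, so every line samples the same pose and static templates describe them properly. She should keep her analysis and tally the four classes, noting that they describe the dried protein.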